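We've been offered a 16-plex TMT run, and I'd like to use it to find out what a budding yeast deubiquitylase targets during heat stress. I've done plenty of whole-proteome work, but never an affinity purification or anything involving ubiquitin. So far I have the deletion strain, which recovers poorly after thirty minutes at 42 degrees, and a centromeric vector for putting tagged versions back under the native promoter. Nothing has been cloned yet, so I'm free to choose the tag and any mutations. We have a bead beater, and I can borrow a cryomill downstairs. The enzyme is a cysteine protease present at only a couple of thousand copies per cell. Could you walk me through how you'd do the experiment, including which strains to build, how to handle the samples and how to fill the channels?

I'd spend the run on diGly peptide enrichment, which measures changes in ubiquitylation directly. Pulling down such a scarce enzyme tends to find stable partners and miss fleeting substrates.

1. Transform the deletion with empty vector, wild type or a catalytic Cys-to-Ser mutant, using a C-terminal 3xFLAG tag. Avoid defaulting to alanine, which can make these enzymes sequester ubiquitin. Confirm equal expression and rescue by wild type alone, and check that the mutant is no sicker than empty vector.
2. Pilot the heat shock with a ubiquitin blot at 0, 10 and 30 minutes and during recovery. Use 30 minutes unless the strains diverge more elsewhere.
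3. Fill the channels with wild type and mutant at 30 and 42 degrees in biological triplicate, plus duplicate empty vector at each temperature. A single plex needs no bridge.
4. Grow 200 ml per sample in selective medium to an OD600 of 0.7. Shift with prewarmed medium, filter and freeze immediately in liquid nitrogen.
5. Bead-beat in 8 M urea, 50 mM HEPES pH 8 and 40 mM chloroacetamide. Urea recovers heat-aggregated proteins, and chloroacetamide avoids iodoacetamide adducts that mimic diGly.
6. Digest 1 to 2 mg with Lys-C and trypsin, desalt, enrich with anti-diGly beads and label on the beads following UbiFast. Rehearse the enrichment label-free first.
7. Save 50 µg per sample for whole-proteome normalisation, by DIA if necessary. Prioritise sites that rise with heat in both mutant and deletion relative to wild type, then validate by denaturing His-ubiquitin pulldown.

Affinity purification is better if you want the adaptors that recruit the enzyme. For that, cryomill 2 litres per sample, extract in 150 mM salt with 0.2% NP-40 and 10 mM NEM, bind to magnetic FLAG beads for an hour and wash three times briefly. Keep the same layout, replacing empty vector with untagged enzyme, and check that heat doesn't send your bait into the pellet. Compare each bait with the untagged control separately, and keep wild-type-only binders as candidate substrates too. An inactive mutant, particularly Cys-to-Ala, can lose a substrate, probably because free ubiquitin plugs its active site, so blot a pilot pulldown for free ubiquitin before relying on it as a trap.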